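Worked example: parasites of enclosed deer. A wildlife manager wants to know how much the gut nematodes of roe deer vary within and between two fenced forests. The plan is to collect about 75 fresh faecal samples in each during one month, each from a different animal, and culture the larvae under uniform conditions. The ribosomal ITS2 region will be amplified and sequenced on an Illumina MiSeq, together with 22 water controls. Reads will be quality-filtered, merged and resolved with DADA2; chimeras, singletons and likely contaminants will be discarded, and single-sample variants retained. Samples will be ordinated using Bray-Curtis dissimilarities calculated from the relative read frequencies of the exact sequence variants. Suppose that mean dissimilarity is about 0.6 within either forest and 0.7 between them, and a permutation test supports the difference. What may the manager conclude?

Let's follow an egg out of a deer. It lands in a pellet, is collected fresh, and then hatches, feeds and moults in culture. Some species manage this better than others, so we measure the larvae that develop. Could that create a difference between forests? It would need to act differently on the two sets of samples, and fresh collection in one month with uniform culture gives little reason to expect that. The larva changes stage, but keeps the ITS2 sequences that identify it.

Now we follow one ITS2 copy through PCR and sequencing. It may be miscopied or joined to another template, but denoising and chimera removal deal with most such products, and the water controls reveal contaminants. Any surviving errors should be rare and affect both forests alike. Because Bray-Curtis weights by abundance, a gap of 0.1 requires roughly an extra tenth of the reads to be unshared between forests. Scattered errors and rare single-sample variants are very unlikely to supply that.

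Our copy may also differ genuinely from others in the same species, or even the same worm. Counting these separately can raise dissimilarities above their species-level values. However, variants carried together within worms tend to track their species' abundance, and any that differ in frequency between forests still represent a real difference between the parasites. This affects how we describe the result without making it spurious.

The manager may conclude that the cultured nematode communities, measured as ITS2 variants, vary considerably among deer within each forest and differ modestly but consistently between these two forests. Most of the dissimilarity is already present between neighbours. To say which species differ, we would pool the variants by species and repeat the comparison. The figures do not measure worm burden or show that fencing caused the difference.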